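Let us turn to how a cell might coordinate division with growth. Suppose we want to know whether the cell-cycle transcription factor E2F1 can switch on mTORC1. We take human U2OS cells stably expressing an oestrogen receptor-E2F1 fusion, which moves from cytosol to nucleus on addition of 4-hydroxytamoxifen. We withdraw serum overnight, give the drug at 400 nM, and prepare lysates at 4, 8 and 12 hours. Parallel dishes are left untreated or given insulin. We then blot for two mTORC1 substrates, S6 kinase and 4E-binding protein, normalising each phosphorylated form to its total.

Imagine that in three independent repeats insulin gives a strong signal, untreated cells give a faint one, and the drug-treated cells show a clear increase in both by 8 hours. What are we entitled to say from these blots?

The inference depends on whether adding the drug does anything besides releasing E2F1. One possibility is that the liganded oestrogen receptor tag signals by itself, since the full receptor can engage Src and PI3K. However, the tag is normally just a modified ligand-binding domain, and 4-hydroxytamoxifen holds it in an antagonist conformation that recruits coactivators poorly. Such cytoplasmic signalling also typically appears within minutes, whereas a rise over hours suits transcription. The tag would have to sustain phosphorylation of both substrates without serum, which is unlikely.

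The drug and its solvent also deserve consideration, because the comparison dishes are untreated. U2OS cells have little or no endogenous oestrogen receptor alpha, and the membrane and lysosomal effects of tamoxifen compounds mostly require micromolar concentrations. A typical carry-over of 0.1% ethanol or less is too little to explain a clear increase.

Handling could matter if dosing involved fresh medium, since amino acids stimulate mTORC1. Adding a small volume to the existing medium avoids this. Serum withdrawal lowers the baseline as intended, insulin shows that the pathway remains responsive, and normalising to total protein accounts for changes in substrate abundance.

The blots therefore support the conclusion that activating E2F1 is sufficient to increase mTORC1 signalling in serum-starved U2OS cells by 8 hours. Drug-treated parental or tag-only cells would firm up the attribution and are expected to be negative. The blots do not establish that the effect is direct, that it requires transcription, or that endogenous E2F1 does the same in a normal cycle.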